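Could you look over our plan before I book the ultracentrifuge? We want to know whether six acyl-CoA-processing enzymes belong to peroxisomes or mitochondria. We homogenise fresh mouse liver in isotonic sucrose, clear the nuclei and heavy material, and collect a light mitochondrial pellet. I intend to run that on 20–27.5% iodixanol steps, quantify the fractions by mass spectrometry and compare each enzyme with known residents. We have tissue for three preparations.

Go ahead with your gradient. These organelles can run close together when cultured-cell lysate is loaded on a light gradient, such as 8–18% iodixanol. In that setting, gentle lysis and finely stepped pelleting may distinguish them better, probably through size. You, however, are loading a liver pellet on a denser gradient, where peroxisomes separate well and band denser than mitochondria.

1. Blot the first preparation's fractions for PEX14 and a mitochondrial marker such as COX IV. Iodixanol results vary between laboratories, so confirm that PEX14 peaks towards the dense end.
2. Quantify each preparation's fractions in one isobaric multiplex.
3. Divide each protein's signal in each fraction by its total, so that its profile sums to one.
4. Divide the mean Euclidean distance between the two marker sets by the mean distance within each set in turn. Both ratios should be well above one.
5. Assign each enzyme to the organelle it follows in all three preparations, leaving intermediate profiles unassigned.

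Nothing here calls for a different fractionation scheme.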